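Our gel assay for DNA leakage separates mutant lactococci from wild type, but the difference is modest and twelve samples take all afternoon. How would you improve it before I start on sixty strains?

I'd replace the gel with a fluorescent DNA assay on supernatants in black 96-well plates. PicoGreen or a similar dye quantifies small differences better and reads in minutes.

- Grow strains in deep-well plates to a similar growth phase and match their densities. If leakage follows a wash or shock, keep its timing identical.
- Spin at about 3,000 g for ten minutes and take only the upper supernatant, since stray cells add signal.
- Mix 10 to 20 µL with TE to 100 µL, add 100 µL of working dye and read after five minutes at about 480 nm excitation and 520 nm emission.
- Prepare blanks and DNA standards in matching liquid, because M17 adds background.
- Normalise to culture density, and test three independent cultures, with wild type and your known mutant on every plate.

A better readout alone won't enlarge a small biological difference, so check the growth medium too. In low-c-di-AMP mutants, growth in GM17, heart infusion or added salt can mask later lysis in water, probably by lowering turgor. Your mutants may differ, so keep starters in GM17 and compare final cultures in your usual medium and unsalted glucose-yeast extract broth (13.3 g of each plus 10 mL of 0.1 M K2HPO4 per litre).

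Before scaling up, run wild type and your known mutant from both media through a short time course, perhaps 0, 15, 30 and 60 minutes, in water and in osmotically supported buffer. Choose the condition with the best separation relative to replicate scatter, and compare it once with your gel.

Without a fluorescence plate reader, a Qubit is manageable for sixty strains. If you mainly want a measure of lysis, falling OD600 in buffer is cheaper, though less sensitive.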